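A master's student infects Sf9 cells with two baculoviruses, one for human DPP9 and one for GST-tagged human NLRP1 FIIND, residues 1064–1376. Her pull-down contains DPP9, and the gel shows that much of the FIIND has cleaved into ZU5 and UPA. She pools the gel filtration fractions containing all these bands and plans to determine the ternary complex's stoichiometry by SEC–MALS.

**What will she probably measure?**

She will see DPP9 dimer at 190–200 kDa and a small FIIND peak. FIIND alone binds well enough for a pull-down, but this rapidly exchanging, micromolar interaction is lost as the analytical column dilutes it.

**Her gel shows UPA, so what is missing, and how should she supply it?**

That UPA remains locked to ZU5 until she denatures the sample. Ternary assembly needs an additional, unpaired UPA to insert its N-terminus into DPP9's active site, and better cleavage will not liberate one. She should repeat the infection with a third construct, SUMO–UPA, with the junction exactly at residue 1213. Host SUMO proteases then uncover the correct terminus.

**How can she tell whether this worked?**

Findings differ among groups, so she should inject preparations made with and without SUMO–UPA, each at 0.5–1 mg/ml. She should look for a UPA-dependent double peak and fit each part. A front peak of roughly 250–265 kDa suggests one FIIND and one UPA per dimer (200 + 35 + 18), although peak overlap limits certainty.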